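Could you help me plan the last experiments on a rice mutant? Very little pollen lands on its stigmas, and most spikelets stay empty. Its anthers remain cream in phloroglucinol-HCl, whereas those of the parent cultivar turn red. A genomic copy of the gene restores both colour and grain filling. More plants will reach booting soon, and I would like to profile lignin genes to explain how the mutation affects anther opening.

The red colour comes mainly from coniferaldehyde residues, so cream anthers can still be lignified and open perfectly well. Your stigmas would be just as bare if the pollen died before release. The rescue cannot separate these explanations, since one gene can affect wall chemistry and pollen survival independently.

Postpone the profiling and compare at least three plants of each genotype as follows. Give the first two jobs priority.

1. Find out whether the anthers open. Collect spikelets from late booting through flowering, section the anthers, and stain with toluidine blue. Score septum and stomium opening against the parent at the same stage and time of day. Follow grain numbers too, because pollen can look plentiful early and disappear later.

2. Look at their contents. Put intact anthers, taken just before flowering, in Alexander stain. Count purple grains with cytoplasm and green, collapsed walls. Stigma counts cannot distinguish trapped pollen from missing pollen.

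3. Check surviving grains for three nuclei with DAPI, and germinate some in vitro immediately after collection.

4. Clear anthers and image the endothecium by confocal microscopy, using 405 nm excitation, 420–530 nm collection and identical settings. Retained fluorescence suggests changed composition, while loss supports reduced deposition. Wall-bound ferulate also fluoresces in grasses, and a firm claim about composition needs chemistry.

5. Pollinate mutant pistils with parental pollen. Failure, when control crosses succeed, indicates an additional female defect. Then cross heterozygotes with the parent in both directions. Fewer than half heterozygous offspring points to a gametophytic effect.

If anthers open late or stay shut with pollen inside, pursue dehiscence. If they open on time around collapsed grains, pursue abortion and describe the colour separately. Evidence for that second pattern is narrow and comes from Arabidopsis, so your sections must settle it for rice. Until then, leave even "likely impairs dehiscence" out of the manuscript.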